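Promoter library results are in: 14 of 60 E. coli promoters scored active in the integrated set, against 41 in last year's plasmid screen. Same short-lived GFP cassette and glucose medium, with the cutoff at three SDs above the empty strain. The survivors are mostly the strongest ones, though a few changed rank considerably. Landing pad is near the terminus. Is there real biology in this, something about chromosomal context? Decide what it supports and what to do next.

This supports a loss of sensitivity, probably worsened by the short-lived GFP, and does not yet show a chromosomal context effect. You went from many copies to one, in the region with the lowest gene dosage during growth, while autofluorescence and thus the cutoff stayed about the same. Degradation tags such as LVA or even AAV can work on a plasmid yet erase a single-copy signal, probably because proteases clear the smaller protein supply before it matures. Keeping mainly the strongest promoters is exactly what that predicts, so call the missing ones below detection rather than inactive.

The rank changes are weak evidence for now. Values near background reorder easily, the screens were a year apart, and the strongest plasmid constructs may have been distorted by burden or regulator titration.

First plot integrated against plasmid signal, both background subtracted. A single trend sinking into the noise would confirm the detection limit. Then take about a dozen promoters, including the rank changers, some dropouts and a few steady ones, verify their sequences, and rerun both formats together in biological triplicate. RT-qPCR for gfp will show whether the dropouts are still transcribed. The tag's cost varies between constructs, so check it by integrating a few dropouts without it.

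If the dropouts are transcribed, rebuild the library with a stable, bright reporter such as superfolder GFP, adding a stronger ribosome binding site if needed. If you need to follow falling expression, pilot the milder ASV tag first. Pursue context only for reproducible outliers, by comparing the same terminator-flanked cassette at two or three chromosomal sites, normalized to a constitutive promoter at each to account for dosage.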